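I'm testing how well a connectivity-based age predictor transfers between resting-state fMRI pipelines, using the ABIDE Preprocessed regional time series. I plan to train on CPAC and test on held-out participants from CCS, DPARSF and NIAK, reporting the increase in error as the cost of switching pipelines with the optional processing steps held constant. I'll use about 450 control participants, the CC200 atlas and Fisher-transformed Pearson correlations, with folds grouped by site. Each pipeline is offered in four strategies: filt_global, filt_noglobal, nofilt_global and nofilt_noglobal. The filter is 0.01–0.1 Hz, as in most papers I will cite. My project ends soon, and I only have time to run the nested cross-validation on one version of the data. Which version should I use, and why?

Your result is a difference in error between pipelines, so the version you choose should leave as little as possible varying in the optional steps. Site grouping protects against leakage, and the atlas and correlation measure are shared. Age differences between sites may raise the baseline error, but will do so for all four pipelines.

The conventional filter is the tempting choice, so consider what its limits buy. A much narrower band would leave too few independent observations for stable correlations. Even at 0.01 to 0.1 Hz, a six-minute scan retains only about 65. Widening it should help at first, then level off or hurt as breathing and motion contribute more. With repetition times around two seconds, removing the upper cutoff only extends the band to about 0.25 Hz, and slow fluctuations should still dominate. At the bottom end, the pipelines already handle drift in their core processing. I would therefore expect unfiltered data to retain a usable age signal.

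Filtering also need not mean the same operation everywhere. Filter shape and its order relative to nuisance regression can change the output despite identical labels. Global signal regression has the same weakness, since it depends on masks and accompanying regressors. It might improve transfer by removing shared offsets, but that would hide part of the cost you want to measure.

Leaving both out admits more motion, which tends to be greater in younger children. That limits biological interpretation, but how each pipeline handles motion is legitimately part of your comparison.

Use nofilt_noglobal, because omitting the optional steps is the surest way to hold them constant. Score identical held-out participants in every pipeline, including CPAC, and confirm that the CPAC model beats predicting the training mean age, since an uninformative model can appear to transfer perfectly. I am moderately confident this best fits your question, although the penalty may differ for filtered data.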